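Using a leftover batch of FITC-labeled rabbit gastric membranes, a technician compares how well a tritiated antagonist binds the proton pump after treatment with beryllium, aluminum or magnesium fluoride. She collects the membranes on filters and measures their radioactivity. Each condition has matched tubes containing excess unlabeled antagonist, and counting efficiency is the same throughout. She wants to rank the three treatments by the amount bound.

**1. What would a hasty ranking that omitted aluminum get wrong?**

It would discard valid data. Aluminum fluoride misleads when FITC fluorescence is the readout, because it can dim the dye regardless of conformation.

**2. Does that problem affect these measurements?**

No. The membranes carry FITC, but the signal comes from tritium, so the label's brightness is irrelevant.

**3. How should she proceed?**

She should subtract the counts with excess unlabeled antagonist from the total counts, normalize to protein, and rank all three treatments by specific binding as usual.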